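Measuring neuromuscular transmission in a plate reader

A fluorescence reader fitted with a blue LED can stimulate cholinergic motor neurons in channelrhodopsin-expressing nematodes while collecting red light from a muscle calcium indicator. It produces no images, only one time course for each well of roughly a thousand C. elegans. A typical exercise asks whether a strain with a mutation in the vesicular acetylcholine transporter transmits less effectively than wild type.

The informative feature is how well the response lasts. Even with severely impaired vesicle loading, muscle can reach an ordinary maximum, probably because it has become more excitable, so the reader's peak value may show nothing. Keep the LED on for about two minutes, correct for its fluorescence offset, and divide each baseline-subtracted trace by its own maximum. Average the result over a late interval, initially 90–120 seconds. A value below wild type indicates greater fatigue, presumably as usable vesicles run out. This summary is not yet validated, so confirm the interval with known strains on your reader.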